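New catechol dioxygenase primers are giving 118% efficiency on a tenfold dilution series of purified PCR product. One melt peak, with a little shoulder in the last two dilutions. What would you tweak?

I'd first refit the curve without the last two dilutions. That shoulder is probably primer dimer, which adds signal at low template, pulls Cq values earlier and inflates the apparent efficiency. If the slope returns to between about −3.6 and −3.1, ideally with five points remaining, the assay is usable over that range.

Then look at your no-template controls and run the dilute reactions on a 2 to 3% gel:

- A small extra band, or a control melting at the shoulder temperature, points to dimer. Reduce the primers to about 200 nM each and try an annealing gradient from 60 to 65 °C.
- A full-size product in the controls suggests amplicon contamination, which also flattens the dilute end. Use fresh water and primer aliquots, and prepare standards away from your setup bench.
- Compressed spacing at the concentrated end suggests too much template for proper baseline subtraction, or cleanup carryover. Drop any points appearing before about cycle 10.

For the rerun, make a fresh series from ten million down to ten copies per reaction, in triplicate. Use low-binding tubes and about 10 ng/µL carrier tRNA to keep dilute standards consistent.

Redesign the primers only if the shoulder persists at the concentrations where your samples fall. If they all come up well before that, set your quantification limit at the lowest clean standard and carry on.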